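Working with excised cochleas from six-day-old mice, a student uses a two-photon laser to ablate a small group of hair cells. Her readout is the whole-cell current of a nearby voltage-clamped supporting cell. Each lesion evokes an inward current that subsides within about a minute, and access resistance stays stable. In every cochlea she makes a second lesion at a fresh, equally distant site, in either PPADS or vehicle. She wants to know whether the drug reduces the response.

**What would most people try first?** They would subtract the holding current, divide each second peak by the first, and compare these ratios between PPADS and vehicle.

**When would a similar experiment need indicator-negative tissue?** It would if two-photon brightening were being read as calcium, because injured cochlear epithelium can give a minute-long, PPADS-sensitive glow without any indicator.

**Does that change her analysis?** It does not, because her electrode measures current, which tissue optics cannot mimic. She should proceed, and reliably lower ratios in PPADS would show that it reduces the damage-evoked current.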